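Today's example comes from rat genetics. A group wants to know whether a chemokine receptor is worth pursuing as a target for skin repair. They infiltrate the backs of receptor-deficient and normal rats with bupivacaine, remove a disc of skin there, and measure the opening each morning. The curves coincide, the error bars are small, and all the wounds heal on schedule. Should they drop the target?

Most people would test the two curves, find nothing and move on, assuming that a shared drug cancels out. But bupivacaine can slow closure for days after sensation returns. If it takes away the normal rats' advantage, the curves meet, and both can still finish on schedule. Extra rats would only measure that overlap more precisely.

Before dropping the target, repeat the comparison without the drug. Randomise each genotype concurrently to saline or bupivacaine, giving all four groups alternative pain relief agreed with your vet. Express areas as fractions of day 0, average each consecutive pair, and add those averages through day 5. With one total per rat, estimate the genotype gap under saline minus the gap under bupivacaine, with a confidence interval. If the drug slows normal rats and shrinks the gap, that indicates masking.

The evidence comes from limited mouse work, and laboratories disagree, so you need this check in rats. Until then, report that no difference was detected under bupivacaine, which may conceal one.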